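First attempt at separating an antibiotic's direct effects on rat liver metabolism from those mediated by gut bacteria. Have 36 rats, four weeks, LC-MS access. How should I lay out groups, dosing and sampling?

I'd use four groups of nine: vehicle, antibiotic, and two microbiota-depleted groups receiving feces from those respective donors. Changes that transfer to undosed recipients support bacterial mediation, while those confined to dosed rats suggest direct action.

Dose donors for four weeks at a clinically equivalent exposure. Deplete recipients during week one, allow three days' washout, then gavage donor material for three days and twice weekly thereafter. Check for drug carryover and confirm engraftment by 16S sequencing.

Collect plasma and feces at baseline and weekly, then snap-freeze liver and cecal contents after a consistent fast. Use one chow lot and several cages per group.

For a poorly absorbed drug, oral versus injected dosing with matched vehicles is simpler, but injections can reach the gut. Repeated intraperitoneal vancomycin, for example, can lower plasma secondary bile acids and hippurate. Measure fecal drug and microbiota in both arms before treating the injected one as a systemic baseline, or you could underestimate bacterial effects.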